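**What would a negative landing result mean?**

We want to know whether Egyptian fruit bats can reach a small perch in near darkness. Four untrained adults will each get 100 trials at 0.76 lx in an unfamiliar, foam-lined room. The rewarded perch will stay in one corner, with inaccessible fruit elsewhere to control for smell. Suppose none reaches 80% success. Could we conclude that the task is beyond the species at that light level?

**Accepted answer**

Your score combines two abilities, acquiring a task and carrying it out, and tests both under one condition. They needn't have the same requirements. Once a place is remembered, scraps of sensory information may be enough to reach it, even if those scraps could never have built the memory. A failure can't tell you which ability was lacking.

In your room, the thing to be acquired is the perch's location. This species probably gets that through vision, which has a longer range than its clicks. Starting dim will therefore tend to understate what the bats can do, and you'd be reporting a training failure as a sensory limit. You could say only that these four didn't learn within 100 trials.

Egyptian fruit bats can in fact land at 0.76 lx on a perch they already know, even though naive ones may fail to learn it there. To answer your question, begin at about 28 lx with free flight, followed by releases from different locations, until each bat achieves 80% on two successive days. Then lower the light, keep the layout identical, and train to that criterion again. Count landings after repeated approaches, since they circle more when it's dim, and judge their ability only after this second stage.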